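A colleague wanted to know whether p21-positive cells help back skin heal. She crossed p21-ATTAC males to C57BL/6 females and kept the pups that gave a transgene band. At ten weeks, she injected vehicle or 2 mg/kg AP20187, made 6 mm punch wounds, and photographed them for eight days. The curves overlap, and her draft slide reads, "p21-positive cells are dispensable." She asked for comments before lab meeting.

The slide should read "inconclusive." Every carrier from a cross to wild type is heterozygous, and this single dose can delay closure in homozygotes while leaving heterozygotes unaffected. One copy probably makes too little caspase, and nothing here shows that any cells died.

She should change the breeding first. Intercrossing her carriers gives one quarter homozygotes, so 24 experimental mice require about 96 pups. She can identify them with a PCR that distinguishes the inserted locus from the empty one. Both drug and vehicle groups should be homozygous, ideally with heterozygotes alongside, plus drug-treated wild types.

Her injection just before wounding should stay. Stored mRNA lets wound-edge cells produce p21 within roughly 90 minutes to three hours, and their contribution comes early. She should compare areas, normalized to day 0, over days 1–3, and stain extra wounds for p21 protein at 24 hours, counting dermis and epidermis separately.

Support for the copy-number effect is limited to one line, and other labs report mixed outcomes. Her own depletion counts should decide which genotype is usable.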